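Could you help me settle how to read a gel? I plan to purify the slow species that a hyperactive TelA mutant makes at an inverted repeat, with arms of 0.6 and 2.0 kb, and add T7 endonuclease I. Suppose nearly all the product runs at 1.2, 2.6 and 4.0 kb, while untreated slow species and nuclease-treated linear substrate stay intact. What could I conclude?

Such bands arise when the nuclease splits a four-way junction into halves, each carrying two arms. Junctions made by these mutants at inverted repeats can also give mainly single arms, even with asymmetric centres, and those reveal nothing about orientation. Yours would run at 0.6 and 2.0 kb, however, and the products you describe are all two-arm sizes, with clean controls.

Use the textbook reading. Assign 2.6 kb to short plus long, 1.2 kb to two short arms and 4.0 kb to two long arms. Report a junction in which like arms were joined.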